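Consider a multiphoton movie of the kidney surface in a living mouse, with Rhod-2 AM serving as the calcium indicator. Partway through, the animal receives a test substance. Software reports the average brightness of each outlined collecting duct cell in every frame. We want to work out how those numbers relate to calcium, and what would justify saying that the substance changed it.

Write brightness as B + D × g(Ca), where B is background, D is trapped dye and g increases with calcium. If D approaches zero, every trace is flat. Subcapsular injection leaves ducts in that state, even with export blocked, although proximal tubules load. Therefore, supply dye by tubular or interstitial micropuncture and verify duct staining against uninjected tissue.

With D stable, subtracting B and dividing by the level between peaks gives g(Ca)/g(resting Ca). This ratio can reach about three spontaneously in flowing ducts. Hence, compare equal windows before and after treatment, and test that change against vehicle.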